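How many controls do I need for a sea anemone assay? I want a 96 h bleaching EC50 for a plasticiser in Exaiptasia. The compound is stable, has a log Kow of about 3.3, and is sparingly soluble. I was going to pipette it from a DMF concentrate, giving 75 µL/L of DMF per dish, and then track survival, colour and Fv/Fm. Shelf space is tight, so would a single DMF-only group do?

A single negative control will do if you dose without DMF, which is the better design anyway. In the coral Montipora digitata, a few tens of microlitres per litre can provoke ejection of the digestive mesenterial filaments. Survival, colour and Fv/Fm can remain unchanged at far higher doses, so your proposed control might conceal a stressed animal. That evidence is narrow, and it may not carry over to anemones.

Put more plasticiser than will dissolve into a glass bottle of seawater and stir for at least two days at assay temperature. Rest it for an hour or more, then draw the central 80% through a glass pipette, avoiding droplets. This is your highest possible treatment, and seawater dilutions supply the others. Replace the solutions at 48 h, and analyse new and used water to establish the actual exposure.

If you must use DMF, make room for both seawater and solvent controls. Start at about 6 µL/L or less in all dosed dishes, without assuming that is safe. Check under a stereomicroscope for expelled threads and deep retraction. If either is commoner with DMF, cut the dose and regard the EC50 as possibly confounded.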